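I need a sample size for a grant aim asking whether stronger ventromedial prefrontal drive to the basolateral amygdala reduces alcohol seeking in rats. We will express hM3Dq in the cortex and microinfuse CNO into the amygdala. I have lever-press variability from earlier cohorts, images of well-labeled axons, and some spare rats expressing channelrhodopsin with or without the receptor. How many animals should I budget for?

Hold off on the power calculation, because your infusion could weaken this input. Provisionally expect terminal hM3Dq to leave about two-thirds of normal transmission. That estimate is tentative and findings elsewhere conflict, so check it in your spare rats.

In amygdala slices lacking prefrontal somata, record submaximal light-evoked EPSCs for five stable minutes, then apply 10 μM CNO. Compare the last five minutes with baseline using a two-sided test, and repeat without the receptor. If only receptor-expressing inputs strengthen, size the cohort. Otherwise, budget for validating another activation method first.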